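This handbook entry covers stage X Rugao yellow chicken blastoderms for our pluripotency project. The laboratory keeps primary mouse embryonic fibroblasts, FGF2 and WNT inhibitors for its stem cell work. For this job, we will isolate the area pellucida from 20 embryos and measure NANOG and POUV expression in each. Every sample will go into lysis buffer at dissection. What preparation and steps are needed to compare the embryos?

Use the ordinary dissection and RNA procedure. Feeder choice matters when these cells are grown in FGF2 with WNT inhibitors: about one embryo in ten then gives stem-like colonies on primary fibroblasts, compared with most or all on STO. The reason for that gap is unknown, but any explanation involves time in culture. These samples are lysed at dissection and never meet a feeder, so no STO cells or feeder comparison are needed.

1. Keep egg storage time and temperature consistent, because both can affect the embryo's condition and stage.
2. Prepare RNase-free tools, cold buffered saline and labeled tubes of lysis buffer before opening any eggs. This keeps the time available for RNA degradation short.
3. Lift each blastoderm, rinse away the yolk and confirm stage X under the microscope. Yolk interferes with extraction, and differences in stage can alter expression.
4. Trim away the area opaca in the same way each time, so that the samples contain comparable tissue.
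5. Lyse each area pellucida immediately in its own tube. Pooling would hide the variation between embryos that we want to measure.
6. Extract RNA with a low-input kit and treat it with DNase. Check the amount and quality, since degraded RNA or genomic DNA can distort the readings.
7. Reverse-transcribe equal amounts of RNA together, including controls without reverse transcriptase to reveal any remaining DNA.
8. Run quantitative PCR with validated chicken primers for NANOG, POUV and at least two stable reference genes. Include technical replicates to assess pipetting error and no-template controls to detect contamination.
9. Normalize each target to the reference genes, and treat each embryo as one biological replicate.

Book the dissection bench and process the 20 embryos as planned.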